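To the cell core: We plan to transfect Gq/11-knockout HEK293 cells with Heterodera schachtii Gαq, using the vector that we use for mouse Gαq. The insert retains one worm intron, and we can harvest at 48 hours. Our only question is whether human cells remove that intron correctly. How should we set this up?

Reply: Borrowing conditions from a less demanding relative can make a working protein seem idle. The yeast membrane-linking complex CORVET, for example, can look inactive on vesicles that suit its cousin HOPS. Similarly, nematode Gαq can fail to signal unless the chaperone RIC-8A and extra M3 receptor are both added. Reports vary, so anyone measuring signalling should check that.

Your protein may well be silent, but splicing precedes translation, so this cannot change your answer. Transfect the Gαq plasmid alone as usual. Extract RNA, treat it with DNase, and run RT-PCR across the intron, including a control without reverse transcriptase. Then sequence the product to confirm the junction.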